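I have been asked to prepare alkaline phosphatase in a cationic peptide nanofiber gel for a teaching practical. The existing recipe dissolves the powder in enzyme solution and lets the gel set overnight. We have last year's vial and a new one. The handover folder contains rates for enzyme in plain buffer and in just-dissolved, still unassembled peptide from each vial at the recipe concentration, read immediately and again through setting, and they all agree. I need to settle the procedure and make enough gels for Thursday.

Is there any reason to change the order of mixing? Growing fibers around an enzyme goes wrong when free peptide molecules inhibit it, even though the finished fibers may be harmless. That behavior is known for RubisCO with a few cationic peptides, and it can make old, partly assembled powder outperform new powder. In that case I would grow the fibers separately, spin them down, discard the leftover monomer, and add enzyme last.

The folder already answers this question. Unassembled peptide from either vial leaves the phosphatase rate unchanged, at our concentration and throughout the exposure it will receive. There is no inhibition to avoid, so three days of separate assembly and an ultracentrifuge run would gain me nothing.

I will follow the recipe as written. I will dissolve the peptide in buffered enzyme, dispense equal volumes, and let them set overnight. Then I will rinse a spare gel and assay both gel and rinse beside a free-enzyme control, as a routine check on retention. If the color develops within the class period, the batch is ready.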